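A bottle of arginine-rich calf thymus histone is traditionally treated as the protein H3. It can consist mostly of other histones, which purify alongside H3. Anyone who weighs the powder and calls it all H3 overstates the dose, however good the balance.

Likewise, a pharmacologist who counts all the drug lost from an enzyme incubation as metabolised can overstate turnover. Hydrophobic drugs also disappear in other, poorly understood ways, possibly including adsorption. Each measurement includes more than its name admits.

**Exercise**

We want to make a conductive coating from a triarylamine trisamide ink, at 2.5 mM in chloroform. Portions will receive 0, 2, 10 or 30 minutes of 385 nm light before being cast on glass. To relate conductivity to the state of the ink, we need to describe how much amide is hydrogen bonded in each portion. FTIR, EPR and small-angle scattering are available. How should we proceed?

**Solution**

The obvious measure, loss of free N–H absorbance, is another total that is accurate only if nothing else adds to it. The lost absorbance is our weighed powder, hydrogen bonding is the H3, and oxidation supplies the other ingredients. Light creates radical cations, which also deplete the band. We could thus credit better conduction to hydrogen bonds that never formed.

A histone dose can be corrected from the powder's composition, but the radical content provides no such correction. A few percent of radicals affect several times as many molecules, apparently by associating with neutral partners in mixed-valence aggregates.

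Measure each portion just before and promptly after exposure, keeping an equally aged dark control. Calculate α = 1 − A/(cℓε) from the free N–H area A, total concentration c, path length ℓ and integrated absorptivity ε of dissociated neutral molecules. List dark values as estimates and irradiated values as upper bounds, with EPR radical contents alongside. Assign bands near 3200 and 1566 cm⁻¹ to oxidised species. Describe an ink as assembled by light only when its 3290 and 1655 cm⁻¹ bands exceed the control's and scattering supports it.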